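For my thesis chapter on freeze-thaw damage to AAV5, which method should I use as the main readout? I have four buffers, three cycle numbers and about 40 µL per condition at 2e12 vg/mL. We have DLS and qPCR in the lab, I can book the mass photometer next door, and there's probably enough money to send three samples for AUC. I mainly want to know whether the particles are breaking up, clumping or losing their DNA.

Use mass photometry as the main readout, with DLS and qPCR in support. It resolves empty and full capsids and detects fragments using very little sample, but it is poor at counting large aggregates.

For each 40 µL, I'd do the following:

- Run DLS first, undiluted and unfiltered, in a low-volume cuvette (about 15 µL or less), to catch clumping. Compare with unfrozen material, as your concentration is modest for DLS.
- Use about 6 µL for three mass photometry runs, diluting to roughly 1e11 particles/mL just before each. Collect at least 1,000 capsids per run on poly-L-lysine-coated glass, since poor sticking can mimic fragments. AAV8 does this on bare glass, so check your AAV5 in each condition for a low-mass smear mirrored at negative mass.
- Use about 5 µL for qPCR with and without DNase. A fall in protected genomes with a steady total indicates DNA release or exposure, while a fall in both suggests losses to the tube or precipitation. A rising empty fraction alone doesn't prove DNA release, since full capsids may be lost preferentially.

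Include an unfrozen control and a blank for each buffer. If possible, split each condition into three low-binding tubes before freezing to get true replicates, keeping volumes and freezing and thawing rates identical.

Save AUC for confirming an unfrozen, a best and a worst condition, especially if you want to report fragments or partially filled capsids. Standard cells take about 400 µL, so ask the facility what concentration it needs and prepare those samples separately.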